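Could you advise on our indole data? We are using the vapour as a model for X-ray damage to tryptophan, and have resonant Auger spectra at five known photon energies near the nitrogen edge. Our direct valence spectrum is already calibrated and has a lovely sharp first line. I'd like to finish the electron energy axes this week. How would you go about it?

Start by finding which band best keeps its shape. Your sharp line may become unrecognisable on resonance, because nuclear motion before decay redistributes vibrational intensity, and a neighbour could pass for it.

At equal resolution, compare every isolated one-hole band with its direct version at all five energies. Take a clear peak from the least altered band, however ordinary it looks. Subtract its direct binding energy from each photon energy, then slide each whole spectrum until that peak sits at the resulting kinetic energy. Experience here is limited, so let your own overlays decide.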